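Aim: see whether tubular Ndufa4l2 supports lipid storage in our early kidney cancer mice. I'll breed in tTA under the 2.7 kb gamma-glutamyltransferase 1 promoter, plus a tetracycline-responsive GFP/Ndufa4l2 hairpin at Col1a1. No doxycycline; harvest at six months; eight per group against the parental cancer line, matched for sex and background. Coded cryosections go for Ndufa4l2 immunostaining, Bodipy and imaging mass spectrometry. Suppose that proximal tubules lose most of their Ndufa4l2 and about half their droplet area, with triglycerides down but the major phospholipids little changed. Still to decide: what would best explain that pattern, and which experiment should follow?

Let's start with what the droplet stain assumes. Green Bodipy works best in material with little other green fluorescence, whereas our tubules are autofluorescent and only the knockdown group makes GFP. Diffuse GFP could add apparent lipid, or hide small droplets if we subtract local background. To explain our result, though, it would have to conceal half the droplet area, and it cannot lower triglyceride ions in the mass spectrometer. Their agreement makes an optical artefact unlikely, and an adjacent section stained with a far-red lipid dye would refine the number.

Next, could the hairpin act outside the kidney? Some expression elsewhere is possible, but this promoter strongly favours proximal tubules, and without doxycycline tTA is active there. A remote explanation needs substantial knockdown in another organ, followed by a systemic change big enough to halve renal lipid storage. That is much less likely than a local effect in cells that have demonstrably lost the protein.

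We should also remember that the parental line lacks tTA and hairpin expression. Their burden could stress tubules or weaken the cancer programme, but major cell loss should also disturb phospholipids and morphology. Selective triglyceride loss argues against that, leaving a smaller concern that a control hairpin can address next.

So our best reading is that Ndufa4l2 supports neutral lipid storage in these tubules. It can restrain mitochondrial respiration, so losing it plausibly allows more NADH reoxidation and fatty acid oxidation, leaving less fat to store while membranes are maintained. Pool sizes cannot distinguish that from reduced synthesis or uptake. We should therefore give freshly isolated proximal tubules labelled palmitate and measure uptake, oxidation and incorporation into triglyceride, alongside oxygen consumption, using a neutral hairpin control and hairpin-resistant Ndufa4l2 rescue. We expect higher oxidation that rescue reverses. If oxidation is unchanged, we trace glucose and glutamine into lipid.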